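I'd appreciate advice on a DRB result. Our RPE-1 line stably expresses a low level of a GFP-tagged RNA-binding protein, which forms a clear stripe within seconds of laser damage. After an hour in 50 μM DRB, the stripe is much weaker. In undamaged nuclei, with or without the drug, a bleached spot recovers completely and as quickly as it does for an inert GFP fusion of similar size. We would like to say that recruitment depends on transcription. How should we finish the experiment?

Your reading is reasonable. DRB becomes hard to interpret when most of a protein is occupied in a job such as splicing, because the drug can release it and strengthen a stripe by increasing the supply. Your bleaching data show a protein that is already essentially free and stays that way in DRB. There is no sizeable bound reserve to release, so go ahead with an ordinary inhibitor comparison in this line.

1. Pair vehicle and DRB dishes on each imaging day, keeping your one-hour treatment. Much longer exposures can deplete repair proteins and introduce indirect effects.

2. Confirm that transcription falls by labeling parallel dishes with a short pulse of ethynyl uridine. Measure the nucleoplasm, since nucleolar labeling can persist in DRB.

3. Use the same laser power, track size and sensitization throughout. Check with an independent damage marker that the treatments receive comparable damage, and verify that GFP alone forms no stripe.

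4. Take several frames before irradiation and resume immediately afterward. Using background-subtracted intensities, calculate R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Apply the same calculation to undamaged regions to see how far noise moves it from one.

5. Compare the peak of R(t) − 1 between treatments, using independent experiments as your replicates. Plot the full curves too, so that you can distinguish a delayed response from a smaller one.

6. Wash out the DRB and test whether the stripe returns as transcription resumes. Also try a short treatment with an inhibitor that acts differently, such as triptolide, to guard against an effect peculiar to DRB.

If these checks agree, report that ongoing transcription promotes recruitment of the tagged protein, probably by providing binding sites. They will not tell you whether those sites are nascent RNA, R-loops or another protein, so leave that question open until you have direct binding evidence.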